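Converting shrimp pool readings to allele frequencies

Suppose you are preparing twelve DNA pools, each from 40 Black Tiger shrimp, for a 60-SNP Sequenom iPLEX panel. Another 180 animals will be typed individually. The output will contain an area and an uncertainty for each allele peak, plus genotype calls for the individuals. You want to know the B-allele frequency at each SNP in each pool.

Take each peak's uncertainty off its area before forming any proportion. Ratios of raw areas can carry avoidable scatter into the calibration. Subtraction can make homozygote clusters much tighter while leaving heterozygotes almost where they were, possibly because it removes baseline noise recorded for the absent allele.

1. For every individual and every pool, calculate x = area_A − uncertainty_A and y = area_B − uncertainty_B. Both sample types need the same treatment so that they share a scale.

2. Remove weak assays. One workable rule is to discard a reading when x + y is below 3.

3. In the readings that remain, replace any negative x or y with zero.

4. Calculate the B-allele proportion, for example as p = atan2(y, x)/(π/2), working in radians.

5. At each SNP, group the 180 individuals by their calls and find the mean and standard deviation of p for AA, AB and BB. Expect the best pool estimates where these clusters are well separated.

6. Calibrate against all three means. Even after subtraction, a homozygote mean can lie about a quarter of the scale from its ideal position. A correction based only on heterozygotes leaves that problem in place, so a pool with no B alleles could appear to contain many.

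For p between mean_AA and mean_AB, use:

frequency = 0.5 × (p − mean_AA)/(mean_AB − mean_AA)

For p between mean_AB and mean_BB, use:

frequency = 0.5 + 0.5 × (p − mean_AB)/(mean_BB − mean_AB)

Assign 0 below mean_AA and 1 above mean_BB. Shrimp pool frequencies calibrated on all three means closely track those obtained by typing the members.

7. Report these frequencies unless rare alleles matter to your question. In that case, because subtraction could erase a faint real peak, first calibrate a pool of genotyped members both ways. Retain subtraction where it improves separation without adding pool error, and calibrate from raw areas at the other SNPs.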